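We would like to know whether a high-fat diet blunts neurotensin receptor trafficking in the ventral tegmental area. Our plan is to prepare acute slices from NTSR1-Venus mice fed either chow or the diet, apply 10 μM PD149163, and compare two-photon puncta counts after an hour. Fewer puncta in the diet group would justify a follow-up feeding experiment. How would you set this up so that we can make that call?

A count taken after an hour combines the puncta a slice began with and whatever the agonist added. In acute midbrain slices, NTSR1-Venus already occupies internal puncta before stimulation. If diet altered that starting pool, your endpoints could differ even with identical drug responses. The diet comparison therefore has to rest on the change within each slice.

1. Cut 250 μm slices and recover them in cutting solution for 30 minutes at 33 °C. As your first choice, hold them in that solution with 1 μM SR48692 until imaging. Baseline puncta persist in this antagonist, and your agonist dose still drives clear internalization.

2. Settle the holding condition before the main cohort, since its advantage over normal recovery is unproven. Recover slices from the same mice with and without antagonist, stimulate both sets, and count blind before and after. Adopt it if it consistently increases the response, or reduces the baseline without delaying or weakening the response. If it does neither, omit it. Treat both diet groups alike.

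3. Move each slice into drug-free imaging solution and acquire a baseline stack.

4. Add 10 μM PD149163 and image the same volume every 15 minutes for an hour. Include untreated and antagonist-only slices from each diet. In chow slices, expect separation from controls by about 30 minutes.

5. Between runs, rinse parts that touched antagonist with 70% ethanol and then water, and replace parts that touched agonist.

6. Count vesicle-sized puncta blind to diet. Subtract each slice's baseline, then subtract the corresponding change in controls held the same way. Average within each mouse, and report starting counts separately.

Proceed to the feeding experiment if this corrected rise is reliably smaller in the high-fat mice. If the groups start at different counts but rise equally, report a difference in baseline distribution and do not claim a blunted response.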